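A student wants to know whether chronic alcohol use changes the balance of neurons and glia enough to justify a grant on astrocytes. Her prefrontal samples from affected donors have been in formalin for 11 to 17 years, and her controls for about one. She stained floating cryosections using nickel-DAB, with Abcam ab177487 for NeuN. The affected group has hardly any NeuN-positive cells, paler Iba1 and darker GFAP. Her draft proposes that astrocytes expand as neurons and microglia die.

**Question 1. Do these slides support her proposal?**

They do not, because storage could produce the whole pattern. Above all, the rabbit monoclonal ab177487 can stain well after a year in formalin yet miss nearly every neuron after five or more. Her good controls therefore say nothing about its performance in her cases. Long fixation also tends to lower Iba1 intensity and may raise GFAP.

**Question 2. How should she find out whether the neurons remain?**

She should look for them with cresyl violet and restain using an antibody proven in similarly old material, whatever its clonality. Mouse monoclonal Abcam ab104224 can work after two decades, with some fading.

She first tries it on 50-μm sections from her oldest and newest blocks. Tubes of sections in 10 mM citrate and 0.05% Tween 20, pH 6.0, go into boiling water for 20 minutes and then onto ice. Peroxidase quenching comes next, followed by 50% ethanol for one hour and 10% goat serum with 1% albumin for two. She starts the primary at 1:5,000 for 18 hours at room temperature, then gives an hour of biotinylated anti-mouse IgG at 1:200 and an hour of avidin-biotin complex. Glucose oxidase-nickel-DAB takes roughly ten minutes, with the time chosen from both extremes and then held constant. Success means labeled nuclei and some cytoplasm across the gray matter.

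**Question 3. What else does the grant need?**

It needs controls fixed for comparable periods. Adding duration as a covariate helps when groups overlap, but hers do not. Dividing by Nissl intensity also fails, since that stain fades too and the markers drift differently. She should compare two antibodies for each unvalidated glial target, keep imaging settings constant, and regress donor averages on fixation years for each stain. That check matters because the evidence is thin and findings vary between laboratories, particularly for GFAP.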